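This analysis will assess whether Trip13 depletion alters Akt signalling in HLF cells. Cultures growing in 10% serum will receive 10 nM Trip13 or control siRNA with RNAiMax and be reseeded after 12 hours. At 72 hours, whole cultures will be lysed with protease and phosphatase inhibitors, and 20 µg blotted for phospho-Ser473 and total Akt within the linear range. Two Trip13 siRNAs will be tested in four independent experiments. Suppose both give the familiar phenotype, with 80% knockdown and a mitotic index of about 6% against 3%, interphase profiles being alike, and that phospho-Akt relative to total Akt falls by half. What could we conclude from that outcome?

This outcome would support the conclusion that Trip13 depletion lowers Akt Ser473 phosphorylation by about half in HLF cells growing in serum, consistent with reduced Akt signalling.

The alternative that most needs weighing is a change in the mixture of cells. Trip13 acts in mitosis, and a whole-culture lysate averages across the cell cycle, so an accumulation of mitotic cells could in principle shift the signal without altering signalling at any given stage. The shift here is much too small. The interphase fraction moves from 97% to 94%, so even if mitotic cells contained no phospho-Akt at all, the ratio would fall by only about 3%. If they contained more than interphase cells, their accumulation would raise it. The interphase profiles are alike, so redistribution among G1, S and G2 offers no explanation either. A 50% fall must come mainly from lower phosphorylation in the interphase cells that make up most of each culture, and synchronisation is unnecessary for this reading.

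The other features of the design support attributing the change to Trip13. Agreement between two siRNAs at 10 nM, each giving 80% knockdown, makes a sequence-specific off-target effect unlikely, while the control siRNA accounts for transfection and reseeding. Phosphatase inhibitors preserve the modification during lysis, detection within the linear range makes a twofold difference quantifiable, and normalising to total Akt separates phosphorylation from protein abundance.

For each siRNA, the phospho-Akt to total Akt ratio will be compared with its matched control in each of the four experiments, using log ratios, and reported as a fold change with a confidence interval. A consistent halving will be read as evidence that Trip13 is needed, directly or indirectly, to maintain normal Akt Ser473 phosphorylation under these conditions.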